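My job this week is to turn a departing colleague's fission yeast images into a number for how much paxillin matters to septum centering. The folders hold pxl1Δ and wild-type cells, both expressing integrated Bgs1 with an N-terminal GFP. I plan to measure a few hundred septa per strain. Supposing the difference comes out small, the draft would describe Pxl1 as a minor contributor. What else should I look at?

The GFP is on Bgs1, and that background partially rescues sliding and septation in pxl1Δ. A small difference would most likely understate Pxl1's role, even with a matching control.

I will look for images or stocks with untagged Bgs1. If we have them, I will score Calcofluor-stained septa more than 10% of cell length off center, expecting roughly a third in the mutant, and report that measurement. If we have only these folders, I will name the GFP-Bgs1 background, call the effect a likely underestimate and strike "minor contributor" from the draft.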